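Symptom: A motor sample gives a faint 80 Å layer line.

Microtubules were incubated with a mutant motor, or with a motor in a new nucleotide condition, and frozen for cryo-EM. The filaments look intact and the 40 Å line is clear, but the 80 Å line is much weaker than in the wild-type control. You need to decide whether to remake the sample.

Look for motor density in real-space averages before remaking anything. Wobbling heads weaken this line even at full occupancy, and dividing by the 40 Å line cannot correct that.

Align and sum segments without picking for decoration, scale to the tubulin wall, and compare the broadly integrated outer density with matched bare and saturated controls. If it is substantial, read the weak line as disorder. Extremely mobile heads can vanish from averages too, so confirm by co-sedimentation in the same buffer and nucleotide, including a motor-only tube. How often disorder explains this symptom is unknown.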